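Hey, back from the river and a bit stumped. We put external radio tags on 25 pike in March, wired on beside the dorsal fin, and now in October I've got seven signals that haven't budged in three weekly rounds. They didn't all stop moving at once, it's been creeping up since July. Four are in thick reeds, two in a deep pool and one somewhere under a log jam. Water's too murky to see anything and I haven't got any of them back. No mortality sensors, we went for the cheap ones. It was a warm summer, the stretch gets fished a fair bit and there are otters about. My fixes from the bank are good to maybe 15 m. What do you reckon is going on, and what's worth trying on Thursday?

My best bet is shed tags, with some deaths mixed in. Wires gradually work out through the muscle, and reeds and timber snag them, which fits losses building from four months on. Deaths from warm water or catch and release come next and fit July just as well. Otters are possible, particularly if a tag turns up ashore. One or two fish may also be alive, since a pike can keep returning to a lie smaller than your 15 m error.

On Thursday, sort out the live ones first. Take bearings from marked spots, close in with the gain turned down, then disturb the cover with a pole while someone listens. A live pike should bolt, changing the signal sharply. Try it on a known live fish for comparison. For the pool, use a boat if you can, or recheck at dusk.

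Then spend your time on the four in the reeds, checking first that the signals aren't coming from the bank. For the last few metres, use coax with a few centimetres of the shield stripped off the end, taped to a pole as an underwater probe. Bring a rake, a fine net and a spare tag to practise on. A magnet may help, but test it on the spare, as it can switch some tags off. Take a partner and a lifejacket, and leave the log jam alone.

A bare tag with its wires still fastened suggests it pulled out, though a rotted carcass leaves the same thing. Broken or undone wire points to attachment failure, and a clean cut to an angler. Bones confirm death, while tooth marks could mean either predation or scavenging.

If you recover nothing, compare each fish's last movement with hot spells, and ask the angling club about pike with paired scars by the dorsal, which would confirm shedding. Record unresolved fish as fate unknown, end their tracks at the last definite movement, and run any survival estimate both ways.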